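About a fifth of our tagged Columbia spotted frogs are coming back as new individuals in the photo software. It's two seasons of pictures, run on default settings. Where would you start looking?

I'd start by viewing twenty missed pairs side by side, using the tags, and checking where the correct match ranks.

If it ranks near the top but gets called new, the acceptance threshold is too strict, which is my first bet on defaults. Tune it on half your tagged frogs and test on the rest, watching for false matches.

If it ranks poorly, look for glare, skin shadows, mud, posture or background differences, then crop consistently to the back and rerun. Photographing frogs under shallow, clean water, hind legs gently held back, reduces glare and shadows and standardises posture, so trial that on tagged adults if those are the culprits. Misses mainly between seasons in small frogs suggest growth, so keep several reference photos per animal, including the latest. Completely different patterns suggest a tag recording error.

Meanwhile, check the top ten candidates by eye before accepting any new frog, because missed recaptures inflate population estimates.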